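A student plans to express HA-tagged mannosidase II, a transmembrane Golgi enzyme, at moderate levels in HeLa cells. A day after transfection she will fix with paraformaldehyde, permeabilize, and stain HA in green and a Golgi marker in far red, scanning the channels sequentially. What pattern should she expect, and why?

Model answer: Bleed-through is unlikely, given well-separated dyes scanned in turn. Fixing an introduced protein in whole cells does retain any soluble copies, which can veil those on organelles. Overexpressed Rab12, tagged at either end, can look diffuse for this reason unless cold digitonin releases the cytosol before fixation, although labs' results differ and it needs checking case by case.

Such masking requires a cytosolic pool. Mannosidase II is inserted into the membrane as it is made, and does not cycle into the cytosol, so there is nothing to wash away.

She should expect a ribbon beside the nucleus, perhaps with some endoplasmic reticulum in the brightest cells. She can fix directly, in 4% paraformaldehyde for 15 minutes, and confirm the location against her marker.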